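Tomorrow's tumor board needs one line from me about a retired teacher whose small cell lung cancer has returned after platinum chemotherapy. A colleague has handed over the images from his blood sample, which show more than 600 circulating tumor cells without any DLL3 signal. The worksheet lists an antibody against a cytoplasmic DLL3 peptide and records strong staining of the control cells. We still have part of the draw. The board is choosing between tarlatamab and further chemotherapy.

Writing "target absent" could wrongly cost him tarlatamab. The drug binds DLL3's exterior, which might survive a splice change that removes our antibody's tail epitope. Control cells cannot reveal that. This explanation is unproven, so I need to examine his own cells.

I will report "cytoplasmic epitope not detected; binding undetermined," stain unpermeabilized cells for the extracellular domain, and sequence the transcript's tail region against a positive control. Surface staining plus altered splicing would suggest a missed target. If both stains are blank and transcript is scarce, I will favor low expression.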